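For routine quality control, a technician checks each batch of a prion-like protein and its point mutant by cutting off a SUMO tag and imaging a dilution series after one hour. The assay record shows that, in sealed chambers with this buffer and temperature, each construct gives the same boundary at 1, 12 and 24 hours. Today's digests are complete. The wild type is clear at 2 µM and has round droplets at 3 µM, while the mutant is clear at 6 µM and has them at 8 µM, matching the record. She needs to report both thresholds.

**1. When would a one-hour reading be misleading in this kind of assay?**

It misleads when condensation lags far behind digestion. Weakly interacting prion-like constructs can be fully cleaved yet show nothing for 10–12 hours, even at concentrations that will eventually separate. Early clear wells then place no limit on the threshold. Such samples need at least 12 hours in sealed chambers, with every construct scored at the same late time.

**2. Does that concern apply to these two proteins?**

No, it does not. Their boundaries are already known to hold from one hour through 24 hours under these conditions. Crucially, the record covers the mutant too, since a fast wild type would not vouch for a weaker variant. Today's batches behave as expected, so the one-hour reading is sufficient.

**3. What should the technician write down?**

She should bracket each value between the last clear well and the first with droplets. This gives apparent thresholds of 2–3 µM for the wild type and 6–8 µM for the mutant. She should add the buffer, temperature and one-hour incubation, and file the result as usual.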